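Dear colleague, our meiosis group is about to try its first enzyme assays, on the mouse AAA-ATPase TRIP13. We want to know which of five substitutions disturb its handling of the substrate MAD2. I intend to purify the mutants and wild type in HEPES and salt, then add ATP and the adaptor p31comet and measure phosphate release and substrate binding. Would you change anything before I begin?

I would add a second purification of all six proteins. In the yeast AAA-ATPase Drg1, including ADP during purification changes mutant phenotypes despite ATP in the assay. An apparent nonbinder can bind and respond to substrate, and an apparently normal variant can show increased basal activity. This is not established for TRIP13, so regard purification history as an open variable in your comparison.

Split each harvest, taking half through your planned buffers and half through the same buffers containing 1 mM ADP. For both halves, measure phosphate release with and without substrate, in triplicate on at least two biological replicates. Follow binding and dissociation too, with 1 mM ATP during preincubation and measurement, to distinguish failed capture from failed release.

Judge each mutant against the wild type that shared its buffers. Agreement between preparations for one mutant will not vouch for the remaining four, so carry the whole panel through. Schedule twelve purifications per replicate, and give your results table one column for each purification condition.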